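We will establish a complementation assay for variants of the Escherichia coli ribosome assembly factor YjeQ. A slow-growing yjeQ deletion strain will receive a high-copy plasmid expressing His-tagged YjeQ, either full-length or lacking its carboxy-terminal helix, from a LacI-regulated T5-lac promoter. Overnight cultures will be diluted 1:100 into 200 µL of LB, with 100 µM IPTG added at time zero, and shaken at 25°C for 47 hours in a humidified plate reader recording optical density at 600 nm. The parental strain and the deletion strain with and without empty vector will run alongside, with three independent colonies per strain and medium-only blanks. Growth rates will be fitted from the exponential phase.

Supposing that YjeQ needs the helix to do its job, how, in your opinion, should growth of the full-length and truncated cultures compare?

Complementation from an induced high-copy plasmid works best for proteins such as metabolic enzymes, where too little limits growth and a surplus is mostly harmless. Your comparison relies on YjeQ being similarly forgiving, and I doubt that it is.

YjeQ is normally scarce relative to ribosomes. It acts transiently on late 30S particles, binding the face that must later meet the 50S subunit. In excess, it can also occupy mature 30S subunits and drive 70S ribosomes apart. A T5-lac promoter on a high-copy plasmid with 100 µM IPTG could raise its level by roughly a hundredfold or more, making it comparable in abundance to the ribosomes themselves. That is enough to interfere with translation, and induction from time zero means that you fit growth during this excess. Full-length protein could thus cure the assembly defect while imposing another. The truncated protein would fail to rescue, and might also inhibit growth if it still binds 30S subunits. Your empty vector cannot separate these effects, since it produces no protein.

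The opposite concern is that overexpression could let a weakened truncation rescue. That matters for partly active variants, but under your assumption that the helix is required, extra copies should do little.

I therefore expect the full-length culture to show poor or no rescue under these conditions, growing about as slowly as the truncated culture and possibly more slowly. Such a result would not mean that the helix is dispensable. Run an IPTG series including zero, since promoter leak may suffice, or move to a low-copy plasmid with the native promoter. Put both constructs into the parental strain to reveal toxicity, and compare soluble protein levels by anti-His blot. At a dose where full-length YjeQ restores near-parental growth, the truncation should resemble the empty-vector deletion strain.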